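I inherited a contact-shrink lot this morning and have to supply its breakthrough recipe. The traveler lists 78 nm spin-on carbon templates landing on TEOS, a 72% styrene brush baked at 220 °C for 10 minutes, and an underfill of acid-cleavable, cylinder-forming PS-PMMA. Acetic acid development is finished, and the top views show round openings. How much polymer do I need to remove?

My first thought is just the brush, but that assumes the cylinder reaches the bottom. This treatment can give PS-wetting carbon and still leave PMMA-wetting oxide. If so, PMMA will have carpeted the floor, with its attached PS sitting between that carpet and the cylinder. Acetic acid will not dissolve PS, so I could be facing tens of nanometers.

I will request carbon and TEOS coupons, both bare and brushed, and anneal lamellar PS-b-PMMA on them at 1.25 times its period. Bare oxide will show me what PMMA wetting looks like, which should be holes. If brushed TEOS matches it and brushed carbon grows islands, I have the combination that makes plugs.

The number I really need must come from a TEM section of this lot. I will divide that residue thickness by the rate inside the hole, add overetch, and confirm that the mask can afford that much directional oxygen plasma. After CHF3 etching and stripping one piece, I will check the oxide openings and their diameters before releasing the rest.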